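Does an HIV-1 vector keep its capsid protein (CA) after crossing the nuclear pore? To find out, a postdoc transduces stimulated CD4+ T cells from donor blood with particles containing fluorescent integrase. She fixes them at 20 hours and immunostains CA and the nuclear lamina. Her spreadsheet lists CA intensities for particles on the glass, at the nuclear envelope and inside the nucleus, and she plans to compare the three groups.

An antibody reports only the CA it can reach. A spot's signal is therefore S = k × M × f, where k reflects staining and optics, M is the CA present and f is the reachable fraction. Each term dictates part of the procedure.

Begin with f. It falls on nuclear entry as CPSF6 covers the capsid, so S drops even if M is constant. Bright particles elsewhere say nothing about nuclear f. To raise it, compete CPSF6 off with 15 µM PF74 at 37°C from hour 18 to hour 20, with DMSO in parallel. Settle the cells on coated glass, still in drug, and fix for 15 minutes in 4% formaldehyde. Wash, give 10 minutes in ice-cold methanol, rinse in PBS, block and add antibody.

The need for methanol cannot be derived, because its cause is unknown. Primary CD4+ T cells and SupT1 require the two treatments together, whereas either serves in HeLa-derived cells. Hence any cell type, including macrophages, needs a pilot of no treatment, each singly, and the pair. Check that the marker withstands methanol and that PF74 strips CPSF6 from nuclear spots while extranuclear CA stays constant.

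Next, remove k. Outline spots in three dimensions using integrase, since selecting on CA discards low values. Then calculate

R = spot's mean CA intensity / average for glass-bound virions in the identically stained DMSO sample.

Now consider M. A capsid contains half the virion's CA, predicting R near 0.5 at the envelope. Unresolved nuclear clusters can push R above 1, so R proves neither intactness nor content per capsid.

Finally, raising f can alter the object. PF74 can open capsids, reveal their DNA and drive them from speckles, so integrity, DNA exposure and position must come from drug-free cells. Keep the pulse as short as proves effective, and compare spots per nucleus with DMSO, since reports conflict on whether spots vanish.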